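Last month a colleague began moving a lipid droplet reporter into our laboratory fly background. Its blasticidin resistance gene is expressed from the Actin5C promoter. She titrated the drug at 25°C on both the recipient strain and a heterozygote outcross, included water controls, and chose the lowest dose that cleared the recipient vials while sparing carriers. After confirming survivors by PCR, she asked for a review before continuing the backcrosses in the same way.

Her procedure is sound, and she can continue. The thing to check in this kind of selection is what drives the resistance gene. With Hsp70, protection at 25°C depends on leaky expression, which can fall short for hygromycin and, at some insertion sites, for blasticidin. Such lines need heat shocks during development to keep carriers alive. Her cassette uses Actin5C, a constitutive promoter, so heat shock should offer no benefit and would only add stress and handling.

She also calibrated on the right animals. The recipient strain shows whether non-carriers escape, and the outcross shows whether a single copy gives enough protection.

For each backcross, she should put three pairs on food at her chosen dose, keep them at 25°C, remove the parents after a week and collect through day 21. A few water vials alongside will let her confirm that the drug vials yield about half as many adults. Occasional PCR checks should continue to show only carriers as the background changes.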